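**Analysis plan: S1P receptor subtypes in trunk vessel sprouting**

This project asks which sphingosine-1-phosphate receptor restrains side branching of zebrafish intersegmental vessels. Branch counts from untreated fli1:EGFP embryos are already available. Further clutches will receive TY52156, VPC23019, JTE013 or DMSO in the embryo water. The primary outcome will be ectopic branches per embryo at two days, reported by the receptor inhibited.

Targets will be assigned by overexpression rescue, since mammalian labels can misidentify them in zebrafish. One-cell embryos will receive s1pr1, s1pr2, s1pr3a or s1pr5a mRNA, followed by antagonist or DMSO from 5.5 to 24 hours post fertilization. A treatment will count as selective only if it lowers the affected fraction for exactly one receptor.

Because prior evidence is sparse, our expectations are provisional. TY52156 (100 µM) should rescue only S1pr1, VPC23019 (50 µM) should rescue all four, and JTE013 (50 µM) should fail against S1pr2. Without demonstrated rescue, unchanged branching will not exclude a receptor.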